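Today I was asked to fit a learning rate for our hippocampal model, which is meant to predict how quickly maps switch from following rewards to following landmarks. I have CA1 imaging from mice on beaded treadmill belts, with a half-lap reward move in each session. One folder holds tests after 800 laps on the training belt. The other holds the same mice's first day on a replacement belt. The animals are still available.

My first thought is to treat the folders as lap 800 and lap zero of one curve. But that assumes the replacement belt will eventually look like the original. It is their second environment with this task, where goal coding can take over and outlast equal training. I could be fitting a rate to a recovery that never happens.

So I need a late point on the replacement belt. I will request fixed-reward training up to 800 laps, followed by 100 laps before and 100 after a reward move. I also want first-belt-only mice retested, since the moves themselves might matter. Putting my mice back on the original would not guarantee a clean baseline.

For each animal, I will compare goal, space and intermediate fractions across the three tests. If they head back toward baseline, I can fit a familiarity term within the second belt. Otherwise, the model needs a history term.

I should not hard-code either outcome. The evidence is scant and covers only days. Labs also conflict for no established reason, with spatial maps enduring in virtual reality, so our mice must settle it.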